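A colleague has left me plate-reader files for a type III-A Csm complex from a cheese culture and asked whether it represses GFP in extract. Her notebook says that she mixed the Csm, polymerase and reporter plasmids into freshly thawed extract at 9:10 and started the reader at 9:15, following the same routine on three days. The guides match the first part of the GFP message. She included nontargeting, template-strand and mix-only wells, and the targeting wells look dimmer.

Csm assays can mislead when the complex is expressed before the reporter arrives, since that can erase repression even though it helps Cascade. Having only late targets can hide activity as well. Here the notebook shows that all the plasmids went in together, and the targets are early, so I can analyze the files as they stand. I will calculate (targeting − blank)/(nontargeting − blank) at the endpoint and compare conditions across the three days with Welch's t-test. If targeting lowers expression and the template-strand control stays near one, I will report repression.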